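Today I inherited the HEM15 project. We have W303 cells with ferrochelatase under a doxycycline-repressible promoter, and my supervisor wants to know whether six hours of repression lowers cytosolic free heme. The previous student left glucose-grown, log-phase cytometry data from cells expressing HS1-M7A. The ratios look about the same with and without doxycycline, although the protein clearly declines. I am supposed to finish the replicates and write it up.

I cannot call this unchanged yet. W303 has functional Hap1, so low free heme is normal and M7A was probably almost empty beforehand. Its familiar mid-range baseline comes from Hap1-defective S288C. HS1 should start around 70%, with room to drop. That expectation is thinly supported, so I will read both sensors in untreated cells, calculating occupancy as (R − R_empty)/(R_full − R_empty) from eGFP/mKATE2 ratios. Heme-depleted and permeabilized, hemin-saturated cells of this strain will set the limits. If HS1 has more downward range relative to noise, I will repeat the repression with it.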